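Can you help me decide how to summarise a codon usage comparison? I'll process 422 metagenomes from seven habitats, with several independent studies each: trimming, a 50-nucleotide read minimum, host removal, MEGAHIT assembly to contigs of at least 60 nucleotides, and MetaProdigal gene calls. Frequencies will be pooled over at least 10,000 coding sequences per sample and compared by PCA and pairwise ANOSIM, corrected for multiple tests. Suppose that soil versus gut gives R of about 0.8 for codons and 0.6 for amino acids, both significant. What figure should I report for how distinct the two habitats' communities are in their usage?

The natural reading is that soil and gut communities are strongly separated in codon usage, at R of about 0.8, and clearly separated, with more overlap, in amino acid usage, at about 0.6.

What could undo that is the pipeline choosing which genes you see. Soil usually assembles into shorter pieces than gut, and with contigs as short as 60 nucleotides, some calls will be partial or in the wrong frame. To create this result, though, those errors would have to make similar communities look consistently different across several independent studies. Every sample goes through the same assembler and gene caller, a real gene fragment still carries its organism's codon preferences, and the shortest calls contribute few codons each to pools of roughly a million or more. Soil communities are also generally much richer in GC than gut communities, which shifts common codons far more than a minority of faulty calls should. Another pipeline might nudge R, but is very unlikely to change the conclusion.

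The straightforward reading holds, so report both values, leading with codons: "Soil and gut metagenomes differed strongly in codon usage (ANOSIM R ≈ 0.8) and less sharply in amino acid usage (R ≈ 0.6)." Add the adjusted p-values, sample numbers and distance measure, with the PCA alongside. R is a rank-based measure of separation, where zero means none and one means complete, so give it as 0.8 without converting it to a percentage.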